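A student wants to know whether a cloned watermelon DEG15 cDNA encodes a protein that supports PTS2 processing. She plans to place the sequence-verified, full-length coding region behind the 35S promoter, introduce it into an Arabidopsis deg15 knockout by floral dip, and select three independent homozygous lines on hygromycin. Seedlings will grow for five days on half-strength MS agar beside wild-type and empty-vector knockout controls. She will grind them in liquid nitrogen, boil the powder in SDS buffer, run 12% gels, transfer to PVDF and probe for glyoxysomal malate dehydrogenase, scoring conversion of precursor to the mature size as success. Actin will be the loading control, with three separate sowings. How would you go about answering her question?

Glyoxysomal malate dehydrogenase carries an N-terminal PTS2 presequence that DEG15 removes after import, so the knockout should accumulate precursor and a working watermelon protein should restore the smaller form. I want to know whether anything else could produce that shift.

Another protease might trim the precursor in the seedling or during extraction. Freezing and boiling in SDS leave little opportunity for the latter, and the empty-vector knockout would reveal either. The antibody might also recognise mitochondrial or cytosolic malate dehydrogenase near the mature size, but that band would appear in the same control, and real rescue should reduce the precursor as well. The size difference is roughly 4 kDa, which a 12% gel should resolve.

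The wild type is a fair size reference because the substrate is the same Arabidopsis protein in every lane. Rescued seedlings might develop slightly differently and contain more or less enzyme, but abundance alone would not change its size. At five days, the glyoxysomal enzyme should still be readily detectable.

The 35S promoter may produce much more protease than the native gene does. That would matter if she were comparing catalytic efficiency, but she asks only whether the protein supports processing. For the same reason, she does not need a catalytic mutant or purified enzyme to establish direct cleavage. The full-length, untagged sequence preserves the C-terminal targeting signal, and three independent lines make an insertion effect implausible. Failure to rescue would be less informative, since silencing could explain it, but that only needs investigating if it happens.

I would go ahead as planned. If the transgenic lines regain the mature band at the expense of precursor while the empty-vector knockout does not, I would be quite confident that the cDNA encodes a protein supporting PTS2 processing in Arabidopsis, with little risk of a misleading positive.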